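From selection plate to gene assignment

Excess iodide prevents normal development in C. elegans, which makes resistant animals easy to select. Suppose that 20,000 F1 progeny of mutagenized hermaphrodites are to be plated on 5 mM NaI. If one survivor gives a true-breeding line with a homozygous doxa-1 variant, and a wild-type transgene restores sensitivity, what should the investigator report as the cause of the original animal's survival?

Rescue accounts for the homozygous line, but the founder had only one mutant copy. On this medium, worms heterozygous for loss of both doxa-1 and csnk-1 survive strongly, whereas neither single heterozygote survives. A line can subsequently fix one member of such a pair and shed the other, although the evidence for shedding is a single tsp-15 isolate whose closely linked founder mutations are inferred.

Sequence the earliest unbackcrossed descendants, keeping heterozygous calls even though the line breeds true. Introduce the doxa-1 variant into a clean background by CRISPR, and plate heterozygous and homozygous hermaphrodites on 5 mM NaI. An ordinary recessive allele protects only the homozygotes, leaving the founder unexplained.

Given that result, inspect csnk-1 in the early reads. To search further, map the trait, knock down each candidate in the interval by RNAi in wild type, and score iodide survival. Build the double heterozygote, maintaining any lethal allele over a balancer. Report doxa-1 as the cause of the line's resistance, and attribute the founder's survival to the pair once the double heterozygote survives where both singles fail.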